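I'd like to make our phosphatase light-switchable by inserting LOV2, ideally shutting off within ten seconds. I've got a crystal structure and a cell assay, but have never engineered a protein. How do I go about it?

Insert Avena sativa LOV2 (residues 404 to 546) into a surface loop coupled to the active site. Blue light loosens its ends within milliseconds, distorting the host, so shutoff in ten seconds is realistic. Activity returns over a minute or two in darkness. Dagliyan, Dokholyan and Hahn's 2019 Nature Protocols paper walks through the design.

- Choose five to eight exposed, poorly conserved loops, ideally tight turns between strands or helices that lead to catalytic residues. Avoid binding surfaces and the catalytic loops themselves.
- Order each insertion with no linker and with Gly-Ser-Gly on both sides. Add mCherry, which you can image without triggering LOV2.
- Screen with the mimics C450A (dark) and I539E (lit), alongside wild-type and catalytically dead phosphatase. You want the first active and the second inactive at similar expression.
- Test the winners with unmutated LOV2, starting at about 1 mW/cm² of 450 to 470 nm light. Handle the cells under red light.

If a construct is dead in the dark, lengthen the linkers or move the site. If it is always active, shorten them. Expect two or three rounds, and if no loop works, try light-controlled removal from the substrate's compartment using iLID.

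Time the shutoff with purified protein and a quick substrate assay, because your cell readout also has to wait for kinases to rephosphorylate the target.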